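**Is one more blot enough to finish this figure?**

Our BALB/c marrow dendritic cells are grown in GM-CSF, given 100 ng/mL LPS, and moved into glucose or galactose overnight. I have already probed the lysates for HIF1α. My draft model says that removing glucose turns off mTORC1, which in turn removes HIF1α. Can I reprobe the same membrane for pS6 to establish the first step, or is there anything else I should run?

You need a new experiment with glucose reduced and nothing swapped in. On your current membrane, expect HIF1α to be missing from the galactose lane while pS6 looks much like the control.

The reason is that galactose shuts down nitric oxide output, releasing the brake on respiration. With their energy needs met, the cells do not engage AMPK to suppress mTORC1. HIF1α does need mTORC1, but it also needs glucose by another, unresolved route, so its absence cannot establish your first step.

Give LPS for 8 hours in normal medium, rinse, and move to a glucose series from 10 mM through 2 mM down to zero, all with dialysed serum. If cells are scarce, pick one deprived condition within 0–2 mM. Run 10 mM galactose and a 20 nM rapamycin control alongside. After another 20 hours or so, check survival and blot pACC, pS6K, pS6 and HIF1α together.

Your first step is supported if low glucose raises pACC while weakening pS6K and pS6. Limit the claim to sustained signalling, because the first few hours are not established.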